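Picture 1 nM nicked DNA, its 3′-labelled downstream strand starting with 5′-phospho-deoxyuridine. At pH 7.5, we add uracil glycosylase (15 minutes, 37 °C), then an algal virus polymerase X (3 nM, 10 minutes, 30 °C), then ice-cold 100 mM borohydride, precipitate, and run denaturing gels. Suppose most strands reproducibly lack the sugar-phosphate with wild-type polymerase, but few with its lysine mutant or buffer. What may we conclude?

Uracil glycosylase removes the base and leaves a 5′-deoxyribose phosphate at the nick. Because our label is at the 3′ end, we can follow the strand whether or not it keeps this group, and its loss gives a slightly faster band. Borohydride reduces any remaining sugar to a stable form, so the gel records what had happened when we stopped the reaction.

The unreduced group is labile, and we might wonder whether it simply fell off during incubation or handling. But the buffer sample spent the same time at the same pH and temperatures, and few of its strands lost it. Spontaneous loss is therefore only a small background. That sample also shows that the glycosylase preparation is not responsible.

A lyase carried over from the expression host should accompany a similarly purified mutant too, yet the mutant behaves like buffer. We can therefore assign the activity to the polymerase. Its dependence on lysine fits the usual chemistry, in which an amino group forms a Schiff base with the opened sugar and promotes β-elimination. With enzyme in threefold excess, we are observing removal without measuring turnover.

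We conclude that the viral polymerase X has intrinsic 5′-deoxyribose phosphate lyase activity and that the mutated lysine is important for it. The enzyme can thus perform the end-cleaning step needed before ligation in base excision repair.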